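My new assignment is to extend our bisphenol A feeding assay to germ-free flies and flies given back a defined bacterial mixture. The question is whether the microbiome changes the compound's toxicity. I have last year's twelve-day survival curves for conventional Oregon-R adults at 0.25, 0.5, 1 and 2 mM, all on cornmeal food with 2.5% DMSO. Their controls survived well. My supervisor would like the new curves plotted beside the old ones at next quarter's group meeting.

I'm tempted to copy the recipe so that the plots match. But last year's healthy controls only tell me about flies with their normal microbes. Without them, 2.5% DMSO can be lethal by itself. I would see extra deaths and be inclined to credit bacteria with detoxifying bisphenol A. Could I just add solvent-free vials? They would flag the trouble, but I can't extract a dose-response curve from flies the vehicle has killed. The solvent has to come down first.

1. I'll design for the germ-free flies and use 0.25% DMSO. This is only a starting value, drawn from work in one strain, with no known mechanism or precise threshold behind it.

2. Each stock is the food dose divided by 0.0025, so I need 100, 200, 400 and 800 mM. Each goes in at 250 µL per 100 mL.

3. I must see the 800 mM stock dissolve completely before I filter-sterilize it. If it won't, my choices are dropping that dose, dispersing the powder in food, or validating another solvent. Extra DMSO would need its own germ-free test.

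4. I'll run a twelve-day germ-free pilot on our cornmeal food, with and without vehicle. I'll keep separate tallies by sex throughout, because a chemical's lethal concentration can differ around twofold and I can't predict the direction.

5. Every dose in every microbial condition will contain the same 0.25%. That means repeating the conventional series, and I'll tell my supervisor now that the figure will use those new curves.

6. I'll set up six control groups, one vehicle and one solvent-free for each condition. I can't assume that my bacterial mixture makes flies tolerant again.

Before looking at doses, I'll examine each pair of controls. A vehicle penalty means less DMSO and another run. If the pairs track, I'll express toxicity relative to each condition's vehicle group and test whether those effects differ.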